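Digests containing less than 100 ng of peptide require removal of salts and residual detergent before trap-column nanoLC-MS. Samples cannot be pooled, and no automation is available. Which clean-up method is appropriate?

Use peptide-level clean-up on carboxylate magnetic beads (SP2), which removes both salts and detergents manually in one tube. C18 tips and traps retain many detergents along with the peptides.

Reduce the digest to about 5 µL in a low-bind tube. Near 10 ng, keep SDS at or below 0.1%, as more may not clear. Adding 0.01 to 0.1% mixed-length polyethylene glycol (PEG 200 to 8000) can cut losses, probably by limiting adsorption, though traces remain. Add 20 µg of washed beads and bring to at least 95% acetonitrile. Bind for ten minutes, wash twice with acetonitrile on the magnet, and elute in 10 µL of 2% acetonitrile in water. Clear twice on the magnet, since stray beads block traps, then acidify.

Check recovery, with and without PEG, using 50 ng of standard digest in the same buffer first, particularly if it is salty. If the only detergent is a trace of dodecyl maltoside, which elutes late, desalting directly on the trap is usually sufficient and loses less.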